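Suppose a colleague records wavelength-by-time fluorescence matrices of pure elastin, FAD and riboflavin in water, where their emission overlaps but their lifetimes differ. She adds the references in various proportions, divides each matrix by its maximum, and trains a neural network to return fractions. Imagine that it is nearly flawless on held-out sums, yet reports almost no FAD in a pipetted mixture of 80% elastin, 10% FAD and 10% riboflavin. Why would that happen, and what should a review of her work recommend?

Her validation could not have caught this, because sums of the training references cannot show how real mixtures depart from those sums. With one scale factor per matrix, real fractions can be off by about ten percentage points, and a minor component can all but vanish.

The reason is only partly understood. The intensity pattern across wavelengths probably misleads the network. It may take small spectral mismatches for composition, or it may respond to noise and leftover background in dim channels.

She should sum the background-corrected, concentration-normalized references first, then drop the dim channels and divide each remaining decay by its own peak. Real mixtures get identical treatment. In elastin-rich mixtures like hers, this can bring the error down to about one point, though how much each change contributes is unknown. It sacrifices spectral shape and amplifies noise at low counts, so she should set the cutoff from her own signal.

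The recommendation is to retrain this way, score on three to five known real mixtures, including the failed one and one dominated by a flavin, and confirm on a fresh preparation before reporting fractions.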